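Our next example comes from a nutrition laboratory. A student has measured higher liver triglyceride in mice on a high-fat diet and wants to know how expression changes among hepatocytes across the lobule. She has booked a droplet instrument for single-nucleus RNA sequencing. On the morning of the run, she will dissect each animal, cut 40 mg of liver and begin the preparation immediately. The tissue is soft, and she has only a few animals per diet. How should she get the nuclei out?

She should use an ordinary detergent lysis. You may remember that some digestive tissue needs different handling. When frozen shrimp hepatopancreas thaws in buffer, its nuclei come free, and Tween can wreck them. But look at when this student starts work. Her liver goes directly from the animal to the buffer. No freezing has opened those cells, and she still has plasma membranes to break.

So she minces on ice for five to ten minutes in 1 mL of standard salt-Tris buffer containing 0.03% Tween-20 and 0.01% BSA. She filters through a 40 µm strainer, rinses it, and dilutes with cold detergent-free buffer containing RNase inhibitor. After five minutes at 500 g and 4°C, she resuspends the pellet and counts.

As with any new preparation, she rehearses beforehand on spare tissue and looks at a stained drop. If many whole cells remain, she lengthens the treatment, and if the nuclei are blebbing, she shortens it. When they are free and intact, she can load them.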